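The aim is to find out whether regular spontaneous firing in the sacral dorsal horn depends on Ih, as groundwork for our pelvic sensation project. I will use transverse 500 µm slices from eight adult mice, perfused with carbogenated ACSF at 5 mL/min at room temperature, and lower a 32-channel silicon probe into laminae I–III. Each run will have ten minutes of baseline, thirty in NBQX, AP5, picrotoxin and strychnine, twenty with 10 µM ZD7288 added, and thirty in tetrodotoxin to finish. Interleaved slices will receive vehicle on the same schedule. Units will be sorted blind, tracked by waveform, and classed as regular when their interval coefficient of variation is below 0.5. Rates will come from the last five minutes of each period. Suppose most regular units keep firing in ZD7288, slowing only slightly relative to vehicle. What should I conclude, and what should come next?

A slight slowing would tempt me to call Ih dispensable, but that only follows if the channels were blocked when I measured. ZD7288 must diffuse into the tissue, enter cells and reach a site inside the pore, which can take ten minutes or more even in superficial neurons. I am giving a modest concentration just fifteen minutes before my measurement window opens, at room temperature, in a 500 µm slice whose outer layers may take up drug before it reaches my units. I think incomplete block is a substantial risk, and it would look just like a small modulatory role.

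Tetrodotoxin cannot settle this. Silencing would confirm that the units are sodium spikes and that the bath reaches them, but tetrodotoxin acts quickly from outside the cell. Much more ZD7288 would speed the block, but its effects on sodium and calcium channels would make any silencing ambiguous. More time is the cleaner way to get drug in.

The other explanations worry me less. Oxygen could run short in the core, but fast perfusion and low temperature help, and interleaved vehicle slices should reveal rundown. The antagonists make fast synaptic drive an unlikely source of the rhythm, and lost waveforms would tend to mimic silencing, not persistence.

I would conclude only that most regular firing survives twenty minutes of 10 µM ZD7288 under these conditions. Next I will extend both drug and vehicle to sixty minutes, following each unit's rate to see whether it levels off. In matching slices, I will patch neurons as near the probe's recording depth as practical and check when their hyperpolarisation-evoked sag disappears. If regular firing persists at a stable rate once sag is gone, I can say that most of these units do not need Ih at room temperature. If it fades away, my original window was too early.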